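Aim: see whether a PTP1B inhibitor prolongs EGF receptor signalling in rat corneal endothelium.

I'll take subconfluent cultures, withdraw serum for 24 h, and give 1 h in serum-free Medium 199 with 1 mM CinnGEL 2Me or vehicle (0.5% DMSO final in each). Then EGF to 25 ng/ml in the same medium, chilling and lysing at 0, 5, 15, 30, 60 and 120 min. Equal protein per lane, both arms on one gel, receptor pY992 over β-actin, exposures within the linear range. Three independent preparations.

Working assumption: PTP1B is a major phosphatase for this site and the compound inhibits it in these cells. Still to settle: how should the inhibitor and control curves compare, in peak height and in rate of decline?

DMSO, starvation and blotting conditions are matched, but the arms could still differ in receptor content. Actin corrects for loading, so your ratio reflects both how much receptor remains and how phosphorylated it is. EGF drives receptor degradation, and that loss needn't cancel if the inhibitor alters trafficking. This could reshape the 60–120 min tail, but is unlikely to erase an early difference. A total EGFR blot would separate the two.

The treated cells also have an hour of phosphatase inhibition before EGF arrives, which could raise their baseline. After 24 h without serum, receptor activity should be small beside the response to 25 ng/ml EGF, and your zero-time lanes will show any offset.

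Finally, 1 mM is a high dose and requires a 200 mM stock, so the vehicle won't control for precipitation or compound toxicity. Reversing the result would take enough injury to blunt receptor activation within a few hours. Given your assumption of effective inhibition, I wouldn't predict that unless the medium clouds or the cells round up.

I would expect both curves to rise quickly, probably peaking at the 5 or 15 min sample. The inhibitor curve should peak higher, because dephosphorylation already opposes the kinase during the rise, and decline more slowly, with the clearest separation at roughly 30–60 min. It should still fall, since other phosphatases and degradation continue. Compare the declines as fractions of each arm's own peak, so that a taller signal isn't mistaken for a longer one.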